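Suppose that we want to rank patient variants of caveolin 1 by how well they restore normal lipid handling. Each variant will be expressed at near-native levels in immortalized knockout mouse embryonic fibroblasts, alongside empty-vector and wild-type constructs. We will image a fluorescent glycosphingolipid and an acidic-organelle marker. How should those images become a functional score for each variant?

Let F be the fraction of a cell's lipid fluorescence overlapping LysoTracker. Rescue is then [F(empty) − F(variant)] / [F(empty) − F(wild type)], which requires the controls to separate. In some such lines, caveolin 1 loss raises F after hours of loading but not after 15 minutes, so brief labeling leaves a denominator near zero. Therefore, load 5 µM BODIPY-lactosylceramide for 3 hours at 37 °C and chase for 1 hour, retaining a brief-pulse control. Because outcomes differ among labs, test empty vector against wild type first. Rank variants once those separate specifically after prolonged loading.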